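When a system already has its own supply of something, changing another supply may reveal little, even if that thing is decisive.

Wheat missing the transporter MTP1 cannot keep surplus zinc out of its flowers. Plain compost contains enough to sterilize it, so pots with and without extra zinc both yield no grain. Zinc's importance emerges when plants are raised with very little.

Cells treated with a sphingosine kinase 1 inhibitor may ignore selective doses in ordinary serum, yet respond in lipid-depleted serum. Possibly ordinary serum keeps them stocked with the enzyme's product. Both experiments become informative once the background is lowered.

**Exercise**

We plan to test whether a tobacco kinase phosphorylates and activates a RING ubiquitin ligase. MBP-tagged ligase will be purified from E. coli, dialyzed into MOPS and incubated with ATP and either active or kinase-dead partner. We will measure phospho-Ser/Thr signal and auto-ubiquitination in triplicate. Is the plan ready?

**Solution**

The design varies one source of an input without establishing the starting level, and a high starting level flattens any response. E. coli, which has Ser/Thr kinases, is the counterpart of compost and serum. The kinase-dead tube is the unsupplemented pot. It may read high in both assays, making a real regulator look ineffective. Zinc and lipids can be withheld, but dialysis leaves attached phosphate in place.

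The plan therefore needs another step. On limited evidence, a ligase needs no kinase domain to emerge from bacteria phosphorylated enough to function. Set aside as-purified protein, then titrate lambda phosphatase, in 1 mM MnCl₂ for two hours at 30°C, until the signal falls no further. Include a mock. Repurify, avoiding heat and EDTA, and run the planned kinase reactions for an hour with 0.2 mM ATP. Compare all samples for phospho-signal per tag signal and for activity, looking for loss with phosphatase and rescue by active kinase.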